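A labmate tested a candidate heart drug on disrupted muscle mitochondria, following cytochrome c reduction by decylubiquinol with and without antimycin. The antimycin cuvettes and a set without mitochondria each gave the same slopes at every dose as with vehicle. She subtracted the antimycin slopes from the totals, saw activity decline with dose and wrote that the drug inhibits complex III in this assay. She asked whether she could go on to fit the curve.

Yes, she can fit it. Subtraction becomes misleading when a redox-active compound speeds up the antimycin-insensitive reaction, shrinking the difference even though the total has not fallen. Her antimycin slopes were constant across doses, and the drug did nothing without mitochondria. The decline therefore comes from the total rate, as expected for inhibition.

Ordinary subtraction is adequate here. She should take total minus antimycin rate at each dose, fit those values against concentration and report the potency with its confidence interval. Her conclusion can stand as written.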